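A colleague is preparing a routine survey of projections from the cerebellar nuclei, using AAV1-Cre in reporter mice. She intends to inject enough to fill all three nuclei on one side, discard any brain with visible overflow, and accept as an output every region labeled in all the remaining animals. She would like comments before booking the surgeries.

The acceptance rule is what most needs changing. Some parabrachial neurons tend to become infected without any visible overflow, and it takes very little Cre to switch on the reporter. Since this can recur with each surgery, a parabrachial target could pass both of her tests.

Filling all three nuclei increases the leak, and she should expect dense ipsilateral fibers in the central and basomedial amygdala. Those might represent a real two-step cerebellar pathway, but her design cannot show it. A smaller, more dorsal injection is workable, although it has not been shown to be better and can miss real targets.

At either volume, she should collect sections through the full ipsilateral parabrachial nucleus and look at its targets and the nearby vestibular and cochlear nuclei. She should not discard a brain merely for reporter-positive parabrachial cells, as cerebellar input can account for them.

I recommend proceeding under a revised rule. Targets already established by conventional tracing are accepted, while unexpected ones, such as the amygdala or reuniens, remain open until each step is confirmed retrogradely.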